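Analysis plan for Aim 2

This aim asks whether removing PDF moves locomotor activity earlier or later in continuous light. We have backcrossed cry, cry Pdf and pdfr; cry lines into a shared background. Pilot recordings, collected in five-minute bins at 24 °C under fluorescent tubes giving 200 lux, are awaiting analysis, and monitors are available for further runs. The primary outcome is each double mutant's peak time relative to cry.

The pilot uses a single intensity, yet two lines lack both CRY and PDF signaling. In such flies, brightness can erase or reverse a phase difference while cry controls remain steady. We will therefore record all lines at approximately 30, 300 and 1,000 lux in repeated runs. Cosine peaks will come from day two, before mutant rhythms decay. At each level, we will calculate circular mutant-minus-control differences within ±12 hours, bootstrapping flies to test for intensity dependence. Only a consistent sign will support a general advance or delay. Otherwise, conclusions will specify the illumination.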